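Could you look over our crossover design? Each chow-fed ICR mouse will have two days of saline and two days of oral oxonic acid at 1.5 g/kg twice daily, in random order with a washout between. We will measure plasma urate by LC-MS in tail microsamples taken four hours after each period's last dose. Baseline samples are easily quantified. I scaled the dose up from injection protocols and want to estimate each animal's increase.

Your inhibitor goes in by mouth, briefly and alone. In ICR mice, that schedule can leave four-hour urate near saline values, whatever the instrument. Before crossing over, pilot saline against inhibitor at one, two, four and eight hours instead of extrapolating from injections. If needed, add 1.5 g/kg inosine per dose, with an inosine-only control, expecting just 120 µM or so. Seven days of oral inhibitor alone at 250 mg/kg daily can raise urate in Kunming mice, though with kidney injury. Findings vary between laboratories, so verify whichever schedule you choose.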